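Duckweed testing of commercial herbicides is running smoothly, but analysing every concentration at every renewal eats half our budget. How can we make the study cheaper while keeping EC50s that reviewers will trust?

Analyse fewer samples, but keep collecting them all. For herbicides shown to stay within 20% of nominal, OECD 221 allows analysis to be reduced to the highest and lowest concentrations. I'd add the one nearest the EC50, measure fresh and spent solutions over the first and last renewal intervals, and include a control. Support that schedule with a stability check under test lighting, with plants present, over your longest interval.

Freeze the remaining samples alongside spiked medium to demonstrate storage stability. If the measured ones stay within 80 to 120% of nominal, report nominal EC50s. If they don't, analyse the reserves and use time-weighted mean concentrations, which saves repeating the study. Assay each pack before dosing and prepare stocks from its measured content, since a product that differs from its label shifts every concentration and could leave you paying to analyse all the reserves.

For very stable compounds, a static seven-day test is cheaper still, since it needs only start and end samples. Unstable or strongly sorbing ones still need the full series, but you can pool replicate vessels into one sample per concentration. Running stored samples in one batch also cuts calibration and setup charges, and direct injection avoids extraction costs where sensitivity allows.

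Write the reduced schedule and the trigger for analysing reserves into the protocol beforehand. For a regulatory submission, agree it with the authority first, as they may still want the selected concentrations measured at every renewal.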